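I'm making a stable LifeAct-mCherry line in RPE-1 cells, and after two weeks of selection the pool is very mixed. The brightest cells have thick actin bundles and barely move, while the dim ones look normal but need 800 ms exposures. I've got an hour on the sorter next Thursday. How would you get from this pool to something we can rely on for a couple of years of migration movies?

Sort for the low to middle expressers and bank them as a polyclonal line. LifeAct perturbs actin at high levels, so you want the dimmest cells you can comfortably image.

Bring about five million cells, filtered, in PBS with 2% serum and 1 mM EDTA, plus parental cells to set the negative gate. Ask for 561 nm excitation and a 100 µm nozzle. Gate on live singlets, discard the brightest 20 to 30% and the barely positive cells, and split the rest into three narrow bins. Collect 50,000 to 100,000 of each into complete medium, and freeze some unsorted pool as insurance.

After a week's recovery, compare each bin with parental cells for speed, persistence and phalloidin staining. Keep the dimmest that behaves normally and gives usable movies at around 100 to 300 ms. Camera binning and low-background medium will help you go dimmer.

Test for mycoplasma, then freeze about ten master vials and a working bank. Return to a fresh vial every eight to ten passages, checking brightness at fixed settings.

If expression spreads out again, sort once more. I'd only clone if that fails, and then validate three clones, because they can migrate quite differently. If every visible bin is abnormal, remake the line with a brighter protein, such as mScarlet-I, on a weaker promoter.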